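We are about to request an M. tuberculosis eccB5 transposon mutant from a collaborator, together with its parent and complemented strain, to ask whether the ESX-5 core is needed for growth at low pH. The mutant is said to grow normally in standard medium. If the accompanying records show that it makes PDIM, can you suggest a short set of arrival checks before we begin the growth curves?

Verify that complementation restores PE_PGRS secretion, then spot dilutions of all three strains on 7H10 with and without ampicillin plus clavulanic acid, each at 30 µg/ml. The PDIM record is insufficient, because viable core mutants can make the lipid yet stay hypersensitive to this combination when complemented. If your complemented strain tolerates it as the parent does, start the curves. If it is hypersensitive, regard the background as defective, possibly leaky. Sequence it or obtain a rebuilt mutant, and meanwhile count only acid sensitivity that complementation reverses as an eccB5 phenotype.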